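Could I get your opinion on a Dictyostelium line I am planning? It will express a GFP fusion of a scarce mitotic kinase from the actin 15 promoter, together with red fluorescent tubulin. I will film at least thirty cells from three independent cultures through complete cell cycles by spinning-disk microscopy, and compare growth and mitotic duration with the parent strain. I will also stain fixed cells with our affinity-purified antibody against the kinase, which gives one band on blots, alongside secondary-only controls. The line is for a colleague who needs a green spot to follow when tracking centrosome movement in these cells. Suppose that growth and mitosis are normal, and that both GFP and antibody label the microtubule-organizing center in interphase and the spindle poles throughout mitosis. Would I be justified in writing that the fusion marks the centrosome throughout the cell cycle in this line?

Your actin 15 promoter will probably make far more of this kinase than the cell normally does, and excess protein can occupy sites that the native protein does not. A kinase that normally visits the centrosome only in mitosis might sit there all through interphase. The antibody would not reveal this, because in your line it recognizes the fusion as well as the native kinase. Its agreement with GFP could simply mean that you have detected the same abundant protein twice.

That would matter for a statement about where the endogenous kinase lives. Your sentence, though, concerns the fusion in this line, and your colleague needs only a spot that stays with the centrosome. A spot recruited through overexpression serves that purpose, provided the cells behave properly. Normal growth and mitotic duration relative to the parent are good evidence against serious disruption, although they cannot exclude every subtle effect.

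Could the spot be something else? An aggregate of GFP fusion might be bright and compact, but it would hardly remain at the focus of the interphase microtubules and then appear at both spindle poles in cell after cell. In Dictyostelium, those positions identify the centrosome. Leakage from red tubulin into the green channel would show microtubules and spindle fibres as well, so it would not explain an isolated spot. I would not lean on the antibody here. Secondary-only controls cannot tell you whether the primary also binds some other centrosomal protein, and one band on a blot does not exclude that. Your sentence needs no help from it, however, because you will be watching the fusion itself in living cells, with tubulin showing where the centrosome is.

The word “throughout” requires that the spot never drop out, including when the centrosome reorganizes at the start of mitosis. Filming at least thirty cells from three cultures through complete cycles tests this as closely as your frame interval allows, and also shows whether the spot stays bright enough to follow.

So yes, with those results you would be justified in writing that the fusion marks the centrosome throughout the cell cycle in this line. Make the line as planned, and your colleague will have the tracking marker they asked for.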